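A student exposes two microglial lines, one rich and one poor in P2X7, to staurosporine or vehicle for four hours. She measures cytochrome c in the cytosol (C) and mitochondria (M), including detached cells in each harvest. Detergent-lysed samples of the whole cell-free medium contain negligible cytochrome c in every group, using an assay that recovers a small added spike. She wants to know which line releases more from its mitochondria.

**1. What would a hasty verdict get wrong here?**

It would reject her cytosolic measurements merely because these are microglia that differ in P2X7. That objection matters when released cytochrome c leaves the cells. During long amyloid β exposures, for example, limited evidence suggests that microglia pack it into microvesicles with the help of P2X7. The line that releases more can then retain less in its cytosol. Under those conditions, one collects the vesicles and compares each line's mitochondrial loss against its own untreated control. However, cell type alone does not establish that export has occurred.

**2. Which observation decides the matter for her experiment?**

The medium contains negligible cytochrome c in both lines, with and without treatment. She tested it with any vesicles still present, and the detergent would have exposed their contents. Recovery of the spike shows that the assay could detect the protein in that medium. A low LDH reading would not have given the same assurance, because vesicles can leave intact cells. Her direct measurement shows that there is no meaningful extracellular pool, so the ordinary cytosolic share is adequate.

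**3. How should she complete the comparison?**

She should first confirm that digitonin was titrated separately for each line, and that a mitochondrial marker such as COX IV stays out of the cytosolic fraction. Next, she should check that the signals lie within the linear range and express C and M for equal numbers of cells.

For every sample, she calculates F = C/(C + M). Each line's induced release is then 100 × (F_treated − F_vehicle). She subtracts one line's value from the other's within each independent experiment and reports the mean difference in percentage points, with a confidence interval. She should include the medium result in her report, and she has no need to prepare a separate vesicle fraction.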